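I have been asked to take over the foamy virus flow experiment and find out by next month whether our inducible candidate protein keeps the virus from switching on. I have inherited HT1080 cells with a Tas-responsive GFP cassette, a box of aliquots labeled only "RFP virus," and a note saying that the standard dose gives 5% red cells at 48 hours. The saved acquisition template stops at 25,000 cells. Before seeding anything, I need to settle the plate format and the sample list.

My first job is to find the plasmid map, because everything depends on what drives RFP. If it is joined to Tas by 2A, I will see only active infections, perhaps a tenth of the total, and nearly all will be green even under inhibition. To ask how often the virus switches on, I need a constitutive marker.

Supposing I have one, my instinct is that half the red cells will go green, since HT1080 is so permissive. I should budget for a tenth. Tas has to get going from a weak internal promoter, and a genome that is silent or damaged can still make RFP. That estimate has little backing beyond one setup, so I will begin with a low-multiplicity pilot, induced and uninduced, to get the red fraction f and its green share p.

I would like k = 600 double positives, making the relative standard error, sqrt((1 − p)/k), about 4%. Using N = k/(f × p), I need 600/(0.05 × 0.1) = 120,000 uninduced cells. The template would only have sufficed if p were a half. Should induction take f to 0.02 and p to 0.01, I will need three million, so that arm gets large dishes.

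I will tabulate RFP titer and green share together. Repression of the internal promoter should hit the share hardest, and titer alone would understate it. With a linked marker, I would look for the effect in the titer.

I also need three controls. An unrelated vector expressing linked RFP and Tas constitutively should turn most red cells green, showing that the indicator works, though possibly at a higher Tas level than infection provides. Drug-resistant colony counts from a single-cycle vector with a constitutive resistance gene, alongside an integrase inhibitor control, will tell me whether induction reduces integration. Giving the same inhibitor at 24 hours should leave my 48-hour numbers unchanged if spread is not contributing.

I will label the remaining red cells "RFP-only." Unless I can reactivate them, I cannot separate latency from defects or an effect of the cassette.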